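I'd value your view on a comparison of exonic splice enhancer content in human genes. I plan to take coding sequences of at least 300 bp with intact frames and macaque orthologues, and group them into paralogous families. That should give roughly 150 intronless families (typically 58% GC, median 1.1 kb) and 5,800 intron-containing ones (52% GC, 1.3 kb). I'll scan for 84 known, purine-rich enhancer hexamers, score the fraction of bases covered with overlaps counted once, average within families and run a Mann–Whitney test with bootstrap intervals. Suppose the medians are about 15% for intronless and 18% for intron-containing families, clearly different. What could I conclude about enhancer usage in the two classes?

The GC gap stands out, because purine-rich enhancer hexamers tend to be heavy in adenine. Going from 52% to 58% GC makes each A or T about an eighth rarer. Roughly, a hexamer with three A/T bases becomes 7% less frequent, and one with four becomes 27% less frequent. Your drop is about 17%, so composition alone could explain all of it.

You could conclude that intronless genes have lower raw motif coverage, but not that they use enhancers less. I'd score each gene against dinucleotide-matched control motifs or composition-preserving shuffles, then compare enrichment between the classes. The gap could shrink, vanish or reverse.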